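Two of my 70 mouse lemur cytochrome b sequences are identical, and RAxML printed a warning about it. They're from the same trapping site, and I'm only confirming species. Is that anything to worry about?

No, that's nothing to worry about. Mouse lemurs from one trapping site often share a cytochrome b haplotype, particularly as females tend to stay near their maternal relatives. RAxML warns you because identical sequences add no information about the branching order and can't be resolved relative to each other.

If the run finished, you can use the tree as it is. The two should sit together on effectively zero-length branches and get the same species assignment. RAxML may also have written a reduced alignment with the duplicate removed, but there's no need to rerun with it. Keep both animals in your results and note that they share a haplotype.

For the identification itself, check that each sample falls in a well-supported clade with reliable reference sequences, ideally from type localities or taxonomic revisions. Microcebus has been split extensively, so older GenBank records can carry outdated species names.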